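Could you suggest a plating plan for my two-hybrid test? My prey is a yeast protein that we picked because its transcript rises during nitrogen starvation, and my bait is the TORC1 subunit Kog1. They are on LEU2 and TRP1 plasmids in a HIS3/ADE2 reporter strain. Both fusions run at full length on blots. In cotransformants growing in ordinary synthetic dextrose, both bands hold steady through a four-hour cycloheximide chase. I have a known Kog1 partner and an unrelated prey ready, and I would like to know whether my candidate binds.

Use ordinary dropout plates. A starvation-linked prey deserves a second look because some are destroyed by the proteasome within minutes of meeting nutrients. The agar itself then removes the prey and hides binding, and the remedy is to add MG-132, with a little SDS for uptake. Your chase settles that question. Both fusions last for hours in the strain and medium you will use, so an inhibitor would stress the cells with nothing to rescue.

1. Pour three synthetic dextrose agars: −Leu/−Trp, −Leu/−Trp/−His and −Leu/−Trp/−Ade. Keep the histidine and adenine selections separate, since a weak interaction may fail to satisfy both together.
2. Grow several independent transformants in −Leu/−Trp for Kog1 with each of your three preys. Include the candidate with empty bait vector as well.
3. Wash the cells in sterile water, adjust them to an OD600 of 1, and make tenfold serial dilutions.
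4. Spot equal volumes of every series on all three agars, keeping the candidate and controls together on each plate.
5. Incubate at 30°C and photograph after three days.
6. Check that all strains grow comparably on −Leu/−Trp and that the known partner grows under selection. If the unrelated prey grows without histidine, titrate in 3-aminotriazole to suppress that background and repeat.

Score an interaction if the candidate grows at higher dilutions than the negative controls on the same selective plate. Support it with an independent binding assay, because another yeast protein could bridge the pair.

If the controls behave and the candidate stays blank, report that no interaction was detected with these constructs. Moving the fusion domain to the other end of the prey would be a sensible next experiment.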